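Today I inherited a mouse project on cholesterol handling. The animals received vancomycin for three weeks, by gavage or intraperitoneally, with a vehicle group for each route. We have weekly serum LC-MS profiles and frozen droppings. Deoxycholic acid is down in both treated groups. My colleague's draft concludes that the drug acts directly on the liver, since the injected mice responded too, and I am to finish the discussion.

That conclusion requires injection to have spared the gut bacteria, which I cannot assume. In rats, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid like oral dosing, despite mainly renal clearance. Delivery through bile is unproven, and mice need their own check.

I will have droppings from every group assayed for drug and community composition, then compare each route with its vehicle. If several secondary bile acids fall repeatedly by both routes, bacteria remain a plausible cause, even with flat taurine conjugates. The liver claim must wait.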